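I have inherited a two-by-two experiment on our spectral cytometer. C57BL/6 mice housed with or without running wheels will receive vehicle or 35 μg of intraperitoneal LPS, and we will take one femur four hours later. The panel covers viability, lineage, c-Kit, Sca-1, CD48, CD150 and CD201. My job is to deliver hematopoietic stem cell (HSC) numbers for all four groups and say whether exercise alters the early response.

I first need a definition that LPS itself will not move. CD201 looks attractive because inflammation can induce Sca-1 on progenitors. However, HSCs turn CD201 down strongly within four hours, when conventional counts appear to hold steady. Spectral unmixing cannot restore missing protein. Requiring CD201 would create a false depletion, and any effect of exercise on its expression could pass for an effect on cell number.

My procedure will be the same for all four groups.

1. I will record the fraction of each femur's marrow stained and add a known number of counting beads.
2. After unmixing, I will select live singlets, lineage-negative cells, c-Kit⁺ Sca-1⁺ cells and finally CD48⁻ CD150⁺ cells. My HSC definition ends there.
3. I will calculate HSCs per femur as (HSC events ÷ bead events) × beads added ÷ fraction stained.
4. I will place the CD201 boundary with a fluorescence-minus-one control, then tabulate percent positive, intensity and both subset counts as separate outcomes.
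5. I will read the subsets against the total. A move from positive to negative under a steady total suggests altered phenotype. The negatives stay in, since CD201⁻ HSCs from resting mice can make multiple lineages, despite weaker engraftment.
6. I will overlay Sca-1 and c-Kit across groups. If they shift and the total changes, I will recount with and without Sca-1 to look for intruding progenitors.

Support for the conventional gate is narrow, covering this strain, dose and early harvest, and I cannot assume it extends to runners. That makes the overlays important. A 24-hour group would show whether CD201 returns as expected, though I would pilot that time point because Sca-1 induction could inflate its counts. My report will call these phenotypic HSCs, since functional numbers would need transplantation.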